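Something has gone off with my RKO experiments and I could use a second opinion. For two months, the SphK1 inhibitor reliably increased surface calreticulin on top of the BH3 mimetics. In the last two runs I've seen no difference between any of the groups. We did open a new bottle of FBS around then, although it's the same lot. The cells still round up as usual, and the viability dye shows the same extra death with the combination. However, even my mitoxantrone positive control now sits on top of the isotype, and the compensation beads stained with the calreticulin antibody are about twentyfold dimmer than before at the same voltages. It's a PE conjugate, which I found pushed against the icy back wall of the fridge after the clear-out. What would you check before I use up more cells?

Your PE conjugate has almost certainly frozen, which damages the fluorophore. The beads are the giveaway, because their twentyfold drop cannot come from the cells or FBS. The unchanged death response also suggests that the drugs are working.

You can confirm this without using cells:

1. Stain fresh beads with the suspect vial and, separately, a PE antibody stored elsewhere that the beads can capture. If only calreticulin is dim, replace it, since adding more won't reliably rescue it.
2. If both are dim, run the cytometer's QC beads and check the PE laser, filter and detector configuration.
3. If QC passes, try new compensation beads, particularly if yours shared that fridge.

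Titrate the replacement on vehicle and mitoxantrone-treated cells before repeating the full experiment, and redo the compensation. Gate on cells that exclude the viability dye, because permeable cells expose their ER calreticulin. Mitoxantrone fluoresces in the far red, so keep an unstained, treated control too. If delivery is slow, a flow-validated unconjugated calreticulin antibody with a fluorescent secondary will tide you over.

Treat the calreticulin data from those two runs as technical failures, which leave your earlier results standing. Store the new vial in a dark box away from the back wall, and check the isotype and any other PE or APC conjugates that were moved.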